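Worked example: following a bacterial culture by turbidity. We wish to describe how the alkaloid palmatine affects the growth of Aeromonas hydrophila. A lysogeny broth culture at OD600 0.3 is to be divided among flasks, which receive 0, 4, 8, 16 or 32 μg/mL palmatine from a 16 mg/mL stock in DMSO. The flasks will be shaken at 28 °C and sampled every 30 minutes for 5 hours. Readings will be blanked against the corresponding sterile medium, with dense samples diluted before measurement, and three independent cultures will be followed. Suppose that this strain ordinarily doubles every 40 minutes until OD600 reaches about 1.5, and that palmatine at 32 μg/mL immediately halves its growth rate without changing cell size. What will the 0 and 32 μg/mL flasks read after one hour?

After one hour, the untreated flask will read an OD600 of about 0.85, and the flask with 32 μg/mL palmatine about 0.50.

During exponential growth, turbidity is multiplied by two for every doubling time that passes. The untreated culture completes 60/40 = 1.5 doublings in an hour, giving 0.3 × 2^1.5 ≈ 0.85. Halving the growth rate lengthens the doubling time to 80 minutes, so the treated culture completes 0.75 doublings, giving 0.3 × 2^0.75 ≈ 0.50. Both values are below 1.5, so exponential growth applies throughout the hour. No lag is needed in the calculation, because the cells are already growing and the drug acts immediately.

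Palmatine is yellow, so we might wonder whether it adds to the reading. However, it absorbs in the ultraviolet and blue, with very little absorbance at 600 nm, and the corresponding sterile blank removes any small contribution. The highest dose is a 500-fold dilution of the stock and brings in only 0.2% DMSO, too little to alter growth appreciably. Since cell size is unchanged and dense samples are diluted into the instrument's linear range, the readings track cell number.

Notice that halving the growth rate does not halve the reading: the treated flask reaches about 59% of the control value. The factor of two appears when we plot log OD600 against time, where the treated line has half the slope of the control.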